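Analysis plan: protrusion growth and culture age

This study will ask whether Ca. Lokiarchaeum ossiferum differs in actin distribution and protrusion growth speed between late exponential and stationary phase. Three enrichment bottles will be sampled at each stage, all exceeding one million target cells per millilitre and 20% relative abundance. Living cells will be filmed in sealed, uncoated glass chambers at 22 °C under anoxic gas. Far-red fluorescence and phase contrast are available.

Each sample will be divided between two chambers with separate purposes.

Actin distribution will be scored in a chamber incubated with original FastAct (SPY650-FastAct, 1:1,000, three hours minimum) and excited at 640 nm every 15 seconds. FastAct_X and SiR-actin are not acceptable substitutes. Whatever their merits in eukaryotes, their signal in this archaeon is very weak. Specificity will require dark bacterial partners, dark unstained cells and partial signal loss in an aliquot given 100–250 ng/ml swinholide A.

Growth speed will be determined in the probe-free chamber by phase contrast. Movies will be aligned on the cell body, and speed will equal the change in protrusion length on a kymograph divided by its duration. Only these values will enter the comparison between growth phases. Taking both outcomes from fluorescence would be simpler, but would understate speeds by approximately half.

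Because that reduction is imprecisely known, no fixed correction will be applied. The ratio of stained to unstained speed will be reported for each sample as a measure of probe interference, and the two sets will never be pooled.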